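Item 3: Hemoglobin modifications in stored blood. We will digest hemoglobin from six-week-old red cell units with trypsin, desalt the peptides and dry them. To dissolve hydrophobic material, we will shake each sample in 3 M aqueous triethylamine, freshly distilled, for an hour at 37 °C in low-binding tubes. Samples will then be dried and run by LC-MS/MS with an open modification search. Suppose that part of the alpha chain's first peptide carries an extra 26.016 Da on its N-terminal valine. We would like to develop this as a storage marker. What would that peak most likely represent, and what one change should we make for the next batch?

The alpha chain's N-terminal valine is a free amine throughout your procedure, so it could acquire this mass in the donor, in the bag or in the tube. An increase of 26.016 Da fits C2H2, the net addition when acetaldehyde condenses with an amine and loses water. At a peptide N-terminus, the resulting imine can close into a more stable imidazolidinone. The mass suggests the chemistry but cannot date it.

Acetaldehyde from a donor's drinking can modify hemoglobin, and oxidation during storage might supply a little more. Both are possible, but exposure should be small. Glucose in the bag would add 162 Da, while carbamylation during digestion would add 43 Da, so neither explains the peak. Desalting then removes most small reactive compounds carried over from the unit.

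Next, however, the clean peptides spend a warm hour in molar triethylamine, with their N-termini unprotonated and air in the tube. Oxidation of triethylamine's ethyl groups can yield acetaldehyde. Fresh distillation reduces existing impurities but does not stop new ones forming, and at 3 M, conversion of just ten parts per million gives 30 micromolar aldehyde, comparable to typical peptide concentrations. Drying afterwards favors condensation, and no further cleanup precedes injection. Low-binding tubes have no bearing on this reaction.

If that is the source, your open search should also find the shift on some internal tryptic peptides, whose N-termini did not exist during storage. Finding it mainly on the first peptide would not clear the reagent, because adduct formation and stability depend on sequence.

The peak most likely represents an acetaldehyde adduct formed during the triethylamine treatment. I am fairly confident of the chemistry and somewhat less sure of the source, so do not treat it as a storage marker yet. For the next batch, replace triethylamine with aqueous acetonitrile containing 0.1% formic acid, then dry and run as before.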